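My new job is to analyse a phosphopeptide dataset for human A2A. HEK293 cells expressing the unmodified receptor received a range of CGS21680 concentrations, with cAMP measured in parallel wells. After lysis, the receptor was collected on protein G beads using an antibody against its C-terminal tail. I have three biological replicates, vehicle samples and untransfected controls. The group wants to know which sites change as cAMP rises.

These data arise when receptors respond in living cells and are then extracted, captured and digested into peptides. What matters for signalling is the state of the receptor during stimulation.

I would worry if a protein G/streptavidin-binding peptide cassette had been fused to the tail, since that reduces agonist potency without altering antagonist affinity. Here the receptor was unmodified, and the antibody and protein G met it only after lysis. They could not have obstructed signalling, so I have no construct to redesign and can analyse the data as usual.

I will use the untransfected samples to exclude background, then normalise each phosphopeptide to receptor recovery, estimated from receptor peptides without modification sites. Within each replicate, I will calculate changes relative to vehicle and plot them against agonist concentration beside the cAMP curve. Where the data support a fit, I will compare EC50 values with their uncertainty.

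I will flag ambiguous site assignments and any site within the antibody's epitope, where phosphorylation could affect capture. Sites that track cAMP will be reported as associated with the response.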